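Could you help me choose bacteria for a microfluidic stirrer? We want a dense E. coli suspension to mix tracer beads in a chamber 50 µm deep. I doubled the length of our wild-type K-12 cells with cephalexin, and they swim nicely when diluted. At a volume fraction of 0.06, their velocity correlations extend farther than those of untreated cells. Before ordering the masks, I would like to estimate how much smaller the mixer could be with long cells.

Hold the order, because those correlations could come from cells glued together. Cephalexin elongation can strongly promote clumping through Antigen 43, even when diluted cells swim perfectly.

First, keep both preparations at your highest working density for a full mixer run, then compare them by microscopy or settling. If both remain dispersed, keep your strain. If they clump through Antigen 43, delete its gene, flu, and use that mutant for both lengths. Check that it behaves like the parent in collective flow and chemotaxis when untreated, and that it stays separate and swims normally when elongated.

Then repeat the movies at matched volume fractions and several depths. Compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity and A is the imaged area. Compare peak heights after subtracting dilute values, and size the device from bead mixing measured in those same suspensions.

Budget for no gain from length. Limited evidence suggests that longer dispersed cells give weaker or equal collective motion, while depth largely sets vortex size.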